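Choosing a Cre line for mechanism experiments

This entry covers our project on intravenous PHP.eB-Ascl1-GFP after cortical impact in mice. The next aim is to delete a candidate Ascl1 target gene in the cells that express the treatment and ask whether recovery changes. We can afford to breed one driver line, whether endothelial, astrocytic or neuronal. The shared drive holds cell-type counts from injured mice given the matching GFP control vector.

Choose the line only after mapping Ascl1-GFP itself in injured mice. The control counts could send a year of breeding toward the wrong cell type. Injury can make vessels a leading site of reporter expression, yet a transcription factor in the same vector can nearly erase that signal. Evidence for this is limited and may not carry over to Ascl1 or trauma, so check as follows.

1. Dose injured mice with Ascl1-GFP exactly as in the recovery experiment, because this group decides the choice. Include injured and uninjured GFP controls to show what cargo and trauma each contribute.
2. Add independent lineage tracing. Ascl1 may change cell identity, so final markers may not tell you which driver would have been active initially.
3. Take tissue at about day 3, day 7 and the behavioral endpoint. Brief endothelial or astrocytic expression could matter and be gone by the end.
4. Label GFP and Ascl1 alongside CD31, NeuN, GFAP, Iba1 and Olig2 to assign cell types. Add Ly6A, the PHP.eB receptor, treating any change as a clue without assuming it is causal.
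5. Record percentages and densities separately for core, perilesional and contralateral tissue. Tissue sparing alone can shift a pooled percentage.
6. Size follow-up sorts from each vector's own counts, since yields may differ greatly. Use animals per pool = required cells / (recovered GFP-positive cells per animal × target fraction), and confirm on the cytometer.
7. Collect apparently negative populations, including CD31-positive cells regardless of GFP, and measure cargo RNA and vector genomes. Dark cells may still express and respond to the cargo, and imaging cannot tell poor entry from silencing, low expression or cell loss.
8. Compare the candidate gene between vectors within each cell type, because whole GFP-positive pools may contain different cells.

Order the driver for a population that both expresses the delivered Ascl1 and shows the candidate gene responding.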